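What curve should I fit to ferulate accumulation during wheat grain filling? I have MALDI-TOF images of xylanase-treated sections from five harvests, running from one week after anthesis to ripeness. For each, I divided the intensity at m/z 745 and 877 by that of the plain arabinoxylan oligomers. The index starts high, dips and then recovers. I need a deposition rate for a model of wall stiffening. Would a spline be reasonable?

Remeasure before fitting, because the high start may be false. Young wheat arabinoxylan is so heavily acetylated that the M+2 isotopes of acetylated oligomers at 743 and 875 swamp the faint feruloylated peaks at 745 and 877.

Digest new sections, preferably from all five harvests, with xylanase plus an acetylxylan esterase that you have shown to spare ferulate. Increase the esterase until 743 and 875 vanish, and confirm that 745 and 877 remain. Then recalculate your index and choose a curve. The trend, and therefore your rate, could change direction.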